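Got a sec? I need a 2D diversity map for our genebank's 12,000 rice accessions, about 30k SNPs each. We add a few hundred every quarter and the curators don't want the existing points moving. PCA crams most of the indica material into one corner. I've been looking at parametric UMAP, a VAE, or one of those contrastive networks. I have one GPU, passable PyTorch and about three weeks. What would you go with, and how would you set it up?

I'd use parametric UMAP on the leading principal components. It should spread out indica, whose structure probably sits in later PCs, and a frozen network places new accessions without moving old ones.

1. Filter to about 95% call rate and 1% minor allele frequency, then prune LD at an r² of about 0.3. Skip Hardy-Weinberg filtering because rice is inbred, but flag unusually heterozygous samples as possible mixtures.

2. Keep one representative of each set of near duplicates for training, since they form artificial islands. Hold out 10% of accessions, ideally including a whole recent batch.

3. Fit PCA on the training set and keep about 50 components. Impute missing calls consistently, as filling many with the mean pulls samples towards the centre.

4. Train with three hidden layers of 256 units, starting at n_neighbors 30 and min_dist 0.3. Try 15 to 100 neighbours and three seeds. The umap-learn implementation uses Keras, so allow a little setup time.

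5. Check that held-out accessions land beside their closest genetic relatives and stay put when you hide 10% of their calls. If they drift, add masked copies during training.

6. Refit on the full deduplicated set, then freeze the SNP list, allele coding, imputation, scaling, loadings and weights. Store the published coordinates and only append to them.

7. Each quarter, genotype a few controls and flag newcomers far from any reference in PC space, because the network can put novel material somewhere deceptively familiar.

Allow a week each for preparation, fitting and the quarterly script. Tell the curators that gaps and cluster areas don't measure diversity, so core collections and duplicate checks should still use genetic distances.

A contrastive network is worth the extra tuning if heavy missingness or changing platforms become the main problem. If you try one, make its pairs mainly by random one-allele changes, since masking alone tends to place new samples less well, and check on held-out accessions that this holds for inbred rice. A VAE makes more sense if you also want to reconstruct genotypes. Before starting, show the curators a global PCA beside an indica-only PCA. If two fixed panels satisfy them, you could finish in a day.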